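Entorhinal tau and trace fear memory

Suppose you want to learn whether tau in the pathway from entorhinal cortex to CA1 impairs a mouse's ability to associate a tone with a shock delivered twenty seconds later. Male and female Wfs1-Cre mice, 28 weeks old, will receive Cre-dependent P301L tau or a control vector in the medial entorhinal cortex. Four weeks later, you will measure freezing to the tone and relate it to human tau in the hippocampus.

Most people would first choose any coordinate within the medial entorhinal cortex and trust the driver to select the pathway. After all, Wfs1-positive layer II neurons project to CA1, while reelin-positive stellate neurons supply the dentate gyrus. Yet the driver alone does not protect the dentate. An injection at DV −3.7 mm delivers tau there and labels CA1 more weakly, so a memory deficit could not be assigned to the CA1 pathway. An injection at DV −3.3 mm labels CA1 strongly and mostly avoids the dentate.

Plan on −3.3, and verify it before training any animals.

1. Inject a few mice at each depth, at AP −4.85 and ML +3.45 mm from bregma. Give 700 nl of AAV2/6-Flex-P301L tau at about 3.3 × 10^11 genome copies/ml, and include a reporter.
2. Wait four weeks, then stain for human tau with HT7, and for Wfs1 and reelin. Compare CA1 with the dentate.
3. Detect human MAPT mRNA by in situ hybridization. CA1 pyramidal neurons also express Cre, so some of their tau may come directly from the virus. If the injection site gives a clear signal and only around one tau-positive CA1 cell in twenty has the mRNA, transfer is supported for most cells. The test estimates direct expression but does not eliminate it.
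4. Trace any dentate labeling to its entorhinal source. Where those cells are Wfs1-positive, see whether the injection lay too ventrally and, if it did, bring it to −3.3. Where they are Wfs1-negative, suspend injections until you have checked the specificity of the driver and vector.

Even a good injection is selective only relative to the dentate. Expect tau in the subiculum, cortex and thalamus, and allow for that when interpreting freezing. Begin the behavioral cohort at −3.3 when the pilot shows labeled CA1, a largely clear dentate and little CA1 mRNA.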